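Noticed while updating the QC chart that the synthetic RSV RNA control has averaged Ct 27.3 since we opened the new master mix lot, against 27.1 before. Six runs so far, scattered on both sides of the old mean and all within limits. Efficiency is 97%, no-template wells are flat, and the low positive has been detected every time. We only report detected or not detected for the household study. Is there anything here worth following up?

No, the new lot looks fine. A difference of 0.2 Ct is within ordinary variation between runs, and your six results fall on both sides of the old mean. Efficiency is good, the blanks are clean, and the low positive is consistently detected, which matters most for a detected or not detected result.

Mark the lot change on the chart, note that performance was acceptable over six runs, and carry on with the existing mean and limits. I'd only revisit it if a control breaks your usual QC rules or the low positive starts dropping out.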